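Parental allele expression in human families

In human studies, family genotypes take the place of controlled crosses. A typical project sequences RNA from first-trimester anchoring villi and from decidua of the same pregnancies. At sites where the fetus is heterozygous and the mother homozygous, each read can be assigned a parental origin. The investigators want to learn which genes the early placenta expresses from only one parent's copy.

Consistency across families separates parental effects from effects of sequence variants. It does not separate imprinting from the mother's own RNA, which matches the maternal allele at every such site.

Even her own decidua is an incomplete control. Anchoring villi bring along the specialized maternal cells at their attachment points, whereas a decidual biopsy mostly contains other cells. Genes concentrated at those points remain undercorrected after the genome-wide average looks balanced. If maternal cells contribute three quarters of a biallelic gene's RNA, nearly 90% of its reads will be maternal.

1. Express autosomal bias as 2m − 1, where m is the maternal read fraction. Include families in which opposite alleles came from the mother.
2. Let r be the ratio of decidual to villous expression. Estimate the contaminating fraction c from expected biallelic genes, for which bias is roughly c × r, and remove that product from each gene's bias.
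3. Retain significant absolute biases of at least 0.4 that recur across families. Reject genes with r over 3 and novel hits enriched in blood. Challenge novel maternal hits with the highest c and a threshold near 0.7.
4. Use validated human imprinted genes as a benchmark. Almost exclusively maternal discoveries far from parent-specific methylation are a warning, although they do not disprove imprinting.
5. Examine attachment sites by in situ hybridization or spatial single-cell profiling. Transcripts in adjoining maternal cells prevent any conclusion from the bulk ratio, even when trophoblast is also positive.
6. Count alleles in trophoblast cultures or single cells whose fetal genotype has been checked.

The first four steps only narrow the field, and the sixth supplies the evidence for a new maternal call. Without it, leave the gene out of imprinting analyses and describe a maternal tissue bias that may come from interface cells or imprinting, with trophoblast usage undetermined. Maternal RNA cannot produce a paternal excess.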